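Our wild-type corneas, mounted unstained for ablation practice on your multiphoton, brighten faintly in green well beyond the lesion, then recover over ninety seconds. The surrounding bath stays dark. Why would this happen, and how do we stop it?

My best bet is mitochondrial flavoprotein autofluorescence. Wounding sends an ATP and calcium wave through the epithelium, and the resulting metabolic demand can oxidise flavins, making them brighter in green until the cells recover. Another candidate is NAD(P)H, whose emission extends into green, especially if you excite below 800 nm. Released ATP may also shrink cells, changing how light passes through the tissue. That is thought to brighten unstained cochlear epithelium after ablation, but is uncertain in cornea.

I'd check in this order:

1. Image matched lesions at 900 nm, collecting 500 to 550 nm, and at 740 nm, collecting 430 to 480 nm. Rising green with falling blue supports flavin oxidation. Rising blue points to NAD(P)H, which imaging above 900 nm largely eliminates. If both rise, suspect an optical change and look in transmitted light for shrinkage with matching timing.
2. Scan without ablating. If the tissue still brightens, reduce imaging power or frame rate.
3. Pretreat with apyrase at about 20 U/ml for 20 minutes. Reduced spread implicates released ATP, whether the brightening is metabolic or optical. If nothing changes, try 1 µM thapsigargin for 30 minutes to empty calcium stores.

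To minimise it, ablate a smaller spot just above threshold, using fresh corneas in glucose-containing buffer. The drugs may suppress it further, but they also alter wound signalling.

For ablation practice, I'd leave it alone, since recovery suggests living tissue responding normally. Save these recordings, because the same signal could pass for a weak GCaMP or Fluo-4 response later. If it interferes then, try a red indicator and ablate unstained controls at identical settings, with the same drugs.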